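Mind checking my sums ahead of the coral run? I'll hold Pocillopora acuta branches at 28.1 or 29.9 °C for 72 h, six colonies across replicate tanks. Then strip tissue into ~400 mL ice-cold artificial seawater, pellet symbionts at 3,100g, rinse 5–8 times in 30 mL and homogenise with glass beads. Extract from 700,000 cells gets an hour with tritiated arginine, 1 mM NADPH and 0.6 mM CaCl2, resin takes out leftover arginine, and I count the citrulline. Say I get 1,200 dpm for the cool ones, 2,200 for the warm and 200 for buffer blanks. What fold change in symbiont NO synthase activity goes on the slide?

Coral tissue has its own NO synthase, so host carry-over deserves an estimate. If roughly 0.5 mL remains with the pellet at each 30 mL rinse, soluble host material is diluted about sixtyfold each time, or nearly a billionfold after five rinses. Adherent membranes and co-sedimenting debris clear less efficiently, but they would have to supply as much activity as the entire cool sample to account for the increase. That is unlikely in a pellet washed this thoroughly, and a microscope check would reveal gross contamination.

Exhaustion of reagents could compress the ratio. However, 700,000 cells occupy only roughly 0.4 µL, and 1 mM NADPH provides tens of nanomoles in a typical reaction, far more than this trace conversion needs. Such assays usually start with at least 100,000 dpm of arginine, so 2,000 dpm of product would represent about 2% or less. Substrate depletion is therefore negligible, and the 200 dpm blank shows that the resin is removing unreacted arginine well.

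The resin also passes other neutral arginine products, and citrulline can arise by routes other than NO synthase. Ornithine, the obvious product of arginase, remains positively charged and is largely retained, which limits the most likely interference. A tube containing an NO synthase inhibitor such as L-NAME would confirm the assignment, but nothing given suggests that another route dominates.

The blank must be subtracted before dividing. The cool samples give 1,200 − 200 = 1,000 dpm, and the warm samples give 2,200 − 200 = 2,000 dpm, from equal cell numbers and incubation times. The slide should show a 2.0-fold increase in symbiont NO synthase activity per cell at 29.9°C relative to 28.1°C, measured as arginine-to-citrulline conversion in extracts. The uncorrected ratio of 1.8 would understate it.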